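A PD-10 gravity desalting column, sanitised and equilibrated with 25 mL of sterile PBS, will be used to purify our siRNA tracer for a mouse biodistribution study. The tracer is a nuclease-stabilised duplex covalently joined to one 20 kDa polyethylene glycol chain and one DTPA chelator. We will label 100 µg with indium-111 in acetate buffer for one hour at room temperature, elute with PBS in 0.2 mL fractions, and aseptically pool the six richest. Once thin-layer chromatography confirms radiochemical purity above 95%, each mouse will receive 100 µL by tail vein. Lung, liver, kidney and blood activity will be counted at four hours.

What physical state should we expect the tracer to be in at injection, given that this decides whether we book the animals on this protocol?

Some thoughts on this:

An siRNA duplex carries roughly forty negative charges, and this one has a large, strongly hydrated polyethylene glycol chain attached. Forming particles would need something to draw those molecules together, such as a polycation or a hydrophobic group, and neither is described. The conjugate is about 34 kDa, so 100 µg is around 3 nmol, or 7 nmol if the mass refers only to RNA. In the pooled 1.2 mL, that is at most about 6 µM, far too dilute for crowding to cause aggregation.

Could the indium form a colloid? Free indium hydrolyses near neutral pH and precipitates with phosphate, which could send activity to the liver and mimic tracer at a chromatography origin. But acetate keeps it soluble during labelling, and DTPA binds it before it meets PBS. Even 40 MBq of carrier-free indium-111 is only about 0.02 nmol, leaving chelator in more than hundredfold excess. Little should remain free, and there is far too little metal to bridge duplexes.

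The column might contribute something to the injected solution, particularly leftover sanitising agent. However, 25 mL is about three bed volumes and is the standard equilibration for a PD-10. The conjugate is well above the exclusion limit, so it emerges in PBS ahead of the acetate and other small molecules, and the richest fractions should follow that early peak.

I also consider whether the strands could separate. Room temperature is far below the melting temperature of a typical siRNA, and physiological salt stabilises pairing by screening the backbone charges. There is no heating, drying or organic extraction of the tracer to disturb it, and its stabilisation protects against incidental nucleases.

The tracer should be a clear solution of individual, intact PEGylated duplexes with indium held in the chelator, and I have high confidence in that expectation. Book the animals on the protocol as written.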